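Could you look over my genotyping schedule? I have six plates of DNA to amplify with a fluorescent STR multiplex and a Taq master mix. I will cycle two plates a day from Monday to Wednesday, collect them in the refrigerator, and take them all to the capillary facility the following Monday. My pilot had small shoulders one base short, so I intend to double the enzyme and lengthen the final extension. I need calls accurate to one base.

Freeze each plate at −20°C as soon as its cycling ends. Taq keeps working at 4°C and can put a second untemplated base on fragments that are already A-tailed. The resulting peak is one base too long and grows at the true allele's expense, so Monday's plates could acquire convincing false variants.

Extra enzyme and longer extension both encourage this, so increase them only until your shoulders disappear. Not every multiplex is affected. Check yours by running one sample fresh, then comparing frozen and refrigerated portions of it a week later.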